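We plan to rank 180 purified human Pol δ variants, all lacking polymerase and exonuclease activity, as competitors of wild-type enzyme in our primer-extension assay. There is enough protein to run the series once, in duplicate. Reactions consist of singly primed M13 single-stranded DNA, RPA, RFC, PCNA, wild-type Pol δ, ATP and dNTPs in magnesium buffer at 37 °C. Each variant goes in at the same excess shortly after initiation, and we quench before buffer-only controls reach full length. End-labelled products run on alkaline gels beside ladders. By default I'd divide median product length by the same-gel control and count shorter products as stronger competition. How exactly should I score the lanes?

Let's begin with what the signal counts. Each product carries one end label, so intensity is proportional to the number of molecules, and we need no correction for length. The point where cumulative signal reaches half its total is a true median. Migration is nonlinear in length, but it preserves order, so we can find that point on the lane and convert it using the ladder.

Some label will remain in primers that never annealed or never started. Because the variants arrive after initiation, that band partly reflects events preceding competition, and we can leave it outside the product window. A strong competitor might also block late starters and so remove a few short products, but the chains already under way will still be stalled early and score as short.

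Could products shorten for another reason? The variants have no exonuclease with which to trim them, and no polymerase activity to lengthen them either. Wild-type proofreading is common to all lanes, and synthesis dominates with dNTPs present. A variant could occupy the primer end or tie up PCNA, but both count as competition in this assay. Human Pol δ dissociates readily during synthesis on long templates, so delayed addition still gives the variants their chance.

At the other end of the lane, a pile-up at full length would hide differences, but we quench before the controls get there. Alkali separates the products from template and proteins, pause sites come from the same template throughout, and the same-gel control absorbs differences between gels.

We see little risk of the default misranking the variants beyond ordinary duplicate scatter, so we go ahead with it. We subtract background, take the intensity-weighted median length of the extended products, divide by the same-gel buffer control and average the duplicates. The lowest ratios mark the strongest competitors, with differences smaller than the duplicate scatter treated as ties.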